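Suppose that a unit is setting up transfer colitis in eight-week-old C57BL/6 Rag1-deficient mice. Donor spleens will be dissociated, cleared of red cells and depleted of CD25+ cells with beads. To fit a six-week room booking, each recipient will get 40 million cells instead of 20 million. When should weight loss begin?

Any forecast of earlier onset assumes that a bigger helping of the same mixture acts the same way, only sooner. Yet living mixtures reorganise, and a suppressive process too sparse to take hold in a small population may succeed in a large one.

In the closely related Rag2-deficient host, 20 million of these cells cause severe disease, whereas 40 million can leave mice healthy. About 6 million conventional CD4 cells, together with B cells and leftover CD25−Foxp3+ cells, regenerate regulatory T cells. Rag1-deficient mice would receive all three, so weight loss may never begin, and the depletion might be wrongly blamed.

Treat protection by the doubled dose as a strong suspicion in this host, whatever experience with purified CD4 cells suggests. Pilot both doses together, checking that the lower delivers about 3 million CD4+CD25− cells. Examine every colon around day 28, and adopt the dose that produces histological colitis.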